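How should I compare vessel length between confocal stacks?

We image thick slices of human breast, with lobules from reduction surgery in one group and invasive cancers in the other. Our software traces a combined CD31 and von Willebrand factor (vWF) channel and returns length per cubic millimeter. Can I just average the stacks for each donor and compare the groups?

A tracing records only vessels that display your markers. In healthy lobules, most capillaries may stain for CD36 with neither CD31 nor vWF detectable. Cancer vessels generally show CD31 and little CD36, so your software could lose length mainly from the healthy group.

Add a separate CD36 channel and mask fat cells. Verify CD36-only segments by their laminin coat, single-file erythrocytes, and continuity with CD31-positive branches. Trace the union of CD31 and CD36, measuring overlaps once, before averaging. Labs disagree about this pattern, so compare both tracings in your own slices.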